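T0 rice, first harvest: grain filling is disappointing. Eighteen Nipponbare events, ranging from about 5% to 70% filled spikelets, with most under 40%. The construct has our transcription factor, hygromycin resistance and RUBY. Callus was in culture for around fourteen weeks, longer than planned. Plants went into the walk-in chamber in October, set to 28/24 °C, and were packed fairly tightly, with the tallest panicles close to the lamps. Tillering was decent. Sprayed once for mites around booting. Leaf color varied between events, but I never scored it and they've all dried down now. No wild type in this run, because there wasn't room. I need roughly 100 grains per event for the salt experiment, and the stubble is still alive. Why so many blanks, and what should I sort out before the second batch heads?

My best bet is heat at flowering, with tissue culture effects adding to the spread between events. Without wild type, you can't yet exclude the construct.

1. Panicles near lamps can exceed 35 °C, enough to cause sterility, especially in still air. Check whether the tallest filled worst, and log temperature at panicle height. Before the second batch boots, space plants out, improve airflow and keep panicles below about 32 °C.
2. Long culture produces sterile variants, including tetraploids, often with large, awned spikelets. Replace events that stay sterile in good conditions.
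3. Strong RUBY or transcription factor expression may reduce fertility. Score redness on the regrowth. If the reddest fill worst, favor moderate expressers, though separating the two genes needs a RUBY-only control.
4. The spray may have damaged developing pollen, so treat mites before booting.

Ratoon the stubble now by cutting to 15 to 20 cm, feeding nitrogen and keeping it wet. Make room for wild type, and stain pollen with iodine at heading. Poor pollen or set in wild type too implicates the chamber, while failure in particular events implicates those lines.

Count your grain first, since 20% of 500 spikelets meets your target. For events still short, bulk up through T1, which also lets you use homozygous T2 seed for the salt experiment.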